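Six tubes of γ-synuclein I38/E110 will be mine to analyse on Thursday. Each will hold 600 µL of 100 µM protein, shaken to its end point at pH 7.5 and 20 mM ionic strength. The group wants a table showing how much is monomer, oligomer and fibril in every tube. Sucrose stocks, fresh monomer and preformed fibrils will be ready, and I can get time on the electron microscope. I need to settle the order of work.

What matters most is getting the fibrils out before anything touches sucrose. With this variant in this buffer, oligomers run down to the 50% layer alongside fibrils, so loading the tubes directly would make them look fully converted. In fact I should expect something like a third of the protein to resist pelleting. I can't write that third down as monomer, either.

I have a hunch that density could be what takes the oligomers so deep, though I wouldn't bet against size and shape doing it over four hours.

First, I'll pour the 10–50% (w/v) step gradients so that no supernatant has to wait. If the rotor can't take all the samples and standards together, I'll stagger the work in batches.

Second, I'll put aside 100 µL from each tube and spin the other 500 µL, still in buffer, at 100,000g for 30 minutes. Supernatant concentration over unspun concentration gives me s.

Third, I'll layer each supernatant on its gradient straight away and spin at 113,000g for 4 hours. The monomer and fibril standards get their own tubes in each run.

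Fourth, I'll quantify all the fractions by SDS-PAGE and see whether they add up to what I loaded. Monomer belongs at 10% or less, small oligomers at 20–30%, and the fibril standard at 50%. Monomer-zone protein over recovered protein gives me m.

Fifth, I'll make negative-stain grids from the supernatants' 50% layers, since I have a nagging suspicion that a few snapped fibrils could slip through. If I see them, the first spin needs revalidating. Spinning longer would be my first try, though it might cost me oligomers.

For the table, I'll estimate monomer as s × m and oligomer as s × (1 − m). The remainder, 1 − s, covers fibrils and any other big aggregates, so I'll head that column "pelletable material" and book both spins back to back for Thursday.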